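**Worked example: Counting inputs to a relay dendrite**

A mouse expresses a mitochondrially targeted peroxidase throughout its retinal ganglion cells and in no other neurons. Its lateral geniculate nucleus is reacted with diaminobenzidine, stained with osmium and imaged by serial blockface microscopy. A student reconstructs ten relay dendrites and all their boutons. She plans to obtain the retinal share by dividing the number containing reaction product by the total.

Count the boutons containing reaction product, following each through consecutive sections so that no labeled mitochondrion is missed. With L labeled boutons among N in total, the retinal share is L/N, just as the student proposes. Where a bouton lacks mitochondria, keep it in N and read the label from its parent axon. Include all sizes, and present the results by branch order and dendrite type.

More work is needed when tissue is unlabeled and origin is inferred from large size and pale mitochondria. Interneuron dendritic terminals, known as F2 boutons, can share those features and inflate the count. Candidates must then be examined for incoming synapses or an interneuron parent. Laboratories differ on how much resemblance they see, so it should be assessed in any unlabeled stack.

In this animal, however, the peroxidase is confined to retinal ganglion cells. An F2 bouton carries no label whatever its size, so that screening is unnecessary. After the routine check that the reaction worked throughout the imaged depth, the student can report her ratio.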